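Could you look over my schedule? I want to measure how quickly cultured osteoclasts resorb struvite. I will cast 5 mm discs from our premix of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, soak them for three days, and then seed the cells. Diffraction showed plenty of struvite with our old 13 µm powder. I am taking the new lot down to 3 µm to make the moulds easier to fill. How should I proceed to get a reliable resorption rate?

Keep your old particle size, or you may be measuring dittmarite resorption. Fine powder apparently restricts incoming water, even in little discs, favouring that one-water hydrate over six-water struvite without raising conversion.

For easier filling, replace only about a quarter of the Mg3(PO4)2 with 3–4 µm powder, and less if possible, since fines reduce struvite. Grinding it all can stiffen the paste.

Evidence here is limited, so before seeding, quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement on days three and seven. Report your rate against that measured composition.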